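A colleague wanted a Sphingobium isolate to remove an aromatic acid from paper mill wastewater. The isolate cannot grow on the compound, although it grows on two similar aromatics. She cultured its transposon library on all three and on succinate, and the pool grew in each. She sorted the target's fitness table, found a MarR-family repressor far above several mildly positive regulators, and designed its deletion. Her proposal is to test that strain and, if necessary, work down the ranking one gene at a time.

Working down the ranking could discard the very gene she needs. If two repressors block different parts of the pathway, deleting the first may give a trickle of growth and deleting the second none, although removing both works. Her screen could not show this, because each mutant has one insertion. Nor does the leader's margin promise good growth, since almost any growth wins when the rest of the pool is idle.

She should revisit all regulators with target fitness above 1 and a t-score above 4. The best partner would be strongly enriched on another aromatic, flat on succinate, and adjacent to catabolic genes that score negatively where it scores positively. Those genes should plausibly complement the MarR regulator's targets.

She should then construct both in-frame singles and the double at once. Replicated curves against wild type on all three aromatics will show lag, rate, final density and any trade-offs, and a wastewater assay will show actual removal. Support for this pairing strategy is narrow, so she should retain a single deletion if it performs equally well.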